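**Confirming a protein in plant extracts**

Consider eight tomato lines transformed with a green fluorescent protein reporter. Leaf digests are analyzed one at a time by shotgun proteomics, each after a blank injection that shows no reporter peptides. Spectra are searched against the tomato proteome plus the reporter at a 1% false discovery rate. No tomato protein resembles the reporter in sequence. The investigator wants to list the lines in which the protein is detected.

Unique peptides can mislead when a target has many close relatives, because samples lacking it may still yield several. Coverage of its distinguishable sequence must then be weighed together with abundance. Pooling positives and negatives with tandem mass tags also puts signal into negative channels.

Here the reporter has no relatives to be confused with, and the individual runs follow clean blanks. Apply the ordinary rule, and list it as detected wherever at least two unique peptides pass the filter. Record other lines as not confidently detected, which does not exclude low expression.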